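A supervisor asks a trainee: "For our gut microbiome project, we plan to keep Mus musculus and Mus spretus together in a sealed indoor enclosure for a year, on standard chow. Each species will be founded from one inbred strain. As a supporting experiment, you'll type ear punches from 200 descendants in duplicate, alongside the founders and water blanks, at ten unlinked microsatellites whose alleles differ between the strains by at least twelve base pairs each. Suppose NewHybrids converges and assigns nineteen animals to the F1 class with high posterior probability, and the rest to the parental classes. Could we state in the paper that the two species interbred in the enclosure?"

Each founder strain is inbred, so it should be homozygous at every marker, which typing the founders confirms. A true F1 must then carry one allele from each species at all ten loci. The task is to decide whether anything other than mixed parentage could distinguish nineteen samples in that way.

Stutter and sizing error are poor candidates, because alleles at least twelve base pairs apart are readily separated, and the error would have to recur at ten loci in both replicates. Allele dropout, including weaker amplification of the spretus allele, works in the opposite direction by making hybrids look parental. Shared ancestral alleles are excluded by the founder genotypes. With fully diagnostic markers, the assignments also depend very little on the software's priors and can be read directly from the genotypes.

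A mixture of DNA from both species could mimic an F1. However, contaminated reagents would show in the blanks and founders. Carry-over on the ear punch would escape the blanks, but a trace of tissue against a whole biopsy gives faint extra peaks. It would not plausibly produce clean heterozygous calls at every locus in nineteen animals while leaving the other 181 parental.

The biology raises no conflict. These species can produce viable hybrids in captivity. The absence of backcrosses is unsurprising, since F1 males are sterile and F1 females need not have left sampled young within the year. A first backcross has only a one in 1,024 chance of being heterozygous at all ten unlinked loci, and would itself prove interbreeding. Diet and shared microbes cannot alter the genotypes. Finally, the enclosure is sealed, the founders are verified as pure, and the tested animals are their descendants, so the hybrids have no credible outside source.

The risk of a false claim is negligible on these results. The paper can state that the two species interbred in the enclosure, reporting nineteen F1 hybrids among 200 descendants typed.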